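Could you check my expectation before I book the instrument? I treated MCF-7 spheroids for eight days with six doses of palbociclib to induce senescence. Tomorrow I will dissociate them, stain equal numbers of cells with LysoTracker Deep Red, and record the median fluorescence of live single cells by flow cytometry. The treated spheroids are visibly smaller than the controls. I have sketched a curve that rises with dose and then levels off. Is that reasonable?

Yes, keep your sketch. You would expect a falling curve if you summed Deep Red fluorescence over intact spheroids, because that total follows the amount of living tissue. You are measuring a median per live cell, so having fewer cells does not lower it. Senescent cells usually enlarge their lysosomal compartment, which makes a rise reasonable.

Subtract the median of a matching unstained sample at each dose, since senescence also raises autofluorescence. Then divide by the corrected vehicle value and plot against log dose. Confirm senescence by checking that arrest persists after washout.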